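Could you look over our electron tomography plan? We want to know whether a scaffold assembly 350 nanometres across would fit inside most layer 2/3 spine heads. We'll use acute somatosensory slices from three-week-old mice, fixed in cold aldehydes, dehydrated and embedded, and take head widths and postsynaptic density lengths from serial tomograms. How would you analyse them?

Test the fit twice, once as measured and once with head dimensions multiplied by 1.22. Whatever the microscope, heads processed your way run about a fifth narrower than after high-pressure freezing, so raw widths alone might reject a fit that frozen tissue would allow. Keep density lengths unchanged, as they show no detectable shift.

Which width is closer to life is unresolved, and labs' findings vary. If both tests agree, use your raw widths. If they disagree, compare fixed and frozen tissue from the same mice and give the answer for each.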